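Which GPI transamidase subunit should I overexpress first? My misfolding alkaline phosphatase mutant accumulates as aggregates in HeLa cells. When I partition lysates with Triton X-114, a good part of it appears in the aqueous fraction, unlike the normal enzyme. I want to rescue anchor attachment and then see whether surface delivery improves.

Attachment may need no rescue, since aggregation can keep anchored protein aqueous. Test that first by giving unfractionated lysate 45 minutes in 3 M guanidine hydrochloride. Dilute sixfold with Triton X-114 buffer and partition. Hold off on phospholipase (PIPLC), because the remaining 0.5 M guanidine can block cleavage. Keep only the detergent layer, dilute it twelvefold, and then digest alongside a no-enzyme control and repartition. Near-complete entry into detergent, followed by enzyme-dependent loss, argues against an attachment defect. Evidence beyond prion mutants is lacking here, so verify cleavage with an endogenous anchored protein.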